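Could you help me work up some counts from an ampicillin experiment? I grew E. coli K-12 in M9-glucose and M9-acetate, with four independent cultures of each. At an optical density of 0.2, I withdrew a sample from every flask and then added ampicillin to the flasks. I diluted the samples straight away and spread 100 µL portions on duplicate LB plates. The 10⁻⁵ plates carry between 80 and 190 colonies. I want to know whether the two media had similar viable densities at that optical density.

Your colony counts will answer this directly.

LB plates can mislead when cells from minimal medium have been exposed to a β-lactam. Survivors may then have damaged walls and fail on rich agar even though they could recover in their own liquid medium, and the loss can be far greater in fast-growing cultures. You withdrew your samples before adding ampicillin, so these cells never met the drug. Go ahead with the ordinary calculation.

1. Use the 10⁻⁵ plates, since they fall within the customary range of 30 to 300 colonies. Set aside any with contamination or merged growth.
2. Average the duplicate plates for each flask. Duplicates improve that flask's estimate, but you still have four independent values per medium.
3. Calculate CFU/mL = mean colonies/(volume plated in mL × dilution). With 0.1 mL of a 10⁻⁵ dilution, you multiply by 10⁶, so your densities lie between 8 × 10⁷ and 1.9 × 10⁸ CFU/mL.
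4. Take log₁₀ of each flask's density, and find the mean and standard deviation, s, for each medium.
5. Subtract the acetate mean from the glucose mean to obtain the difference, D. Its standard error is √(s₁²/4 + s₂²/4). Form a 95% interval using Welch's t procedure.
6. Raise ten to the power of D and of each limit. This gives the glucose-to-acetate density ratio and its interval.

Judge similarity by whether that whole interval lies within a range you can accept for your experiment. A wide interval that happens to include one only tells you that you need more cultures. Some real difference would be unsurprising, because slowly growing cells tend to be smaller, so equal optical densities need not contain equal numbers. Report the values as pretreatment CFU/mL on LB.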